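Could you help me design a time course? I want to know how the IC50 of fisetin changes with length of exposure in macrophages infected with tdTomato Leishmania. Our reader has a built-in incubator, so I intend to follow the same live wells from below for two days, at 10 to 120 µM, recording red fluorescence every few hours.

The natural first move is to fit each time point after subtracting blanks. But fisetin raises background at tens of micromolar and masks the dose response, and the sparse evidence says subtraction and washing won't rescue it. This is known for L. amazonensis in RAW 264.7 cells with one filter set, so test your live setup on uninfected macrophages with fisetin versus vehicle. Keep traces only for doses shown to be unaffected. For each exposure, stain separate treated and untreated infected slides, count amastigotes per macrophage, and fit your IC50 to those counts.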